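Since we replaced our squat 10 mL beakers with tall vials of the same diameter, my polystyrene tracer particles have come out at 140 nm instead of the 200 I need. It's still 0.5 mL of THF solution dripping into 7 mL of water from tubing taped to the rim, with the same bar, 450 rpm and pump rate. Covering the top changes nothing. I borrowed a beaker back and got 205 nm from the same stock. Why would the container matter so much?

Most likely it's because the drops now fall further. Your tubing is taped to the rim, so a taller vial raises the outlet. The drops hit harder and mix into the water faster, which produces more, smaller particles. With the same diameter and volume, the stirring should be much the same, and your cover test argues against evaporation.

1. Measure the gap between the tubing tip and the water in the borrowed beaker.
2. Lower the tubing into a vial to give that same gap, with the drops landing equally far from the wall. Run two batches from the same stock, which I'd expect to come out near 200 nm.
3. If they're still a little small, shorten the gap a few millimetres at a time, making sure the drops detach before touching the water.

If matching the gap does little, compare the bases, since a domed bottom changes how the bar spins. You can then bring the size up by slowing the stirring to about 300 rpm or raising the polystyrene concentration in steps of about 25%. Change one at a time and watch the PDI, as weaker mixing can broaden the distribution.

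Once it's right, feed the tubing through a drilled, vented cap and mark the depth so that the height is repeatable.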